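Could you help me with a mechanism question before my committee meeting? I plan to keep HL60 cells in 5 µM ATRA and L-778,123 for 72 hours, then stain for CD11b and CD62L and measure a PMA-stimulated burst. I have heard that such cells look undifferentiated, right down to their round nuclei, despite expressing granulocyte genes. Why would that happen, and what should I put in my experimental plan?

You heard correctly. Surface markers, burst and lobulation are all suppressed, while ITGAM, ITGB2 and JAML mRNAs rise strongly.

The nuclei stay round because the drug disturbs remodeling during the first 24 hours, a step separable from differentiation. The rest is unsettled. Poor prenylation-dependent trafficking could keep markers off the surface, and weakened Ras signalling could limit the burst. The cells might also undergo a real, reversible pause in maturation after transcription.

Plan Day 3 RT-qPCR for those three genes, with untreated, drug-only and ATRA plus vehicle controls. In another flask, wash out both ATRA and drug at 24 hours, and compare it on Day 3 with an equal pulse of ATRA alone. Markers and burst will develop, but the nuclei will remain unlobulated.

To pursue the surface defect, stain continuously treated cells for CD11b both intact and permeabilized. Nearly normal total protein with little outside shows that it is made but not displayed.

Present trafficking and Ras as hypotheses, and base your differentiation verdict on the RNA and washout.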